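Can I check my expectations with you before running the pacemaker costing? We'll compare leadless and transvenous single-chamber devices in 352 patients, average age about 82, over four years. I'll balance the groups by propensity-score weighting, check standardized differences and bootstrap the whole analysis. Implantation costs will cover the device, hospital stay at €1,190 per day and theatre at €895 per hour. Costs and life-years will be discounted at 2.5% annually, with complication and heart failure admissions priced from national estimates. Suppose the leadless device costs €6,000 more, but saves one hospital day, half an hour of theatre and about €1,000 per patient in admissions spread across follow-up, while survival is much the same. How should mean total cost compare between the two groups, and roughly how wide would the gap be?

The difference in mean total cost is the difference at implantation plus the discounted difference during follow-up. Implantation happens at time zero, so it counts in full. The leadless device adds €6,000, the saved day returns €1,190 and half an hour of theatre returns about €448, leaving roughly €4,360 extra upfront.

Could the discount rate tilt the comparison? It only touches the €1,000 of avoided admissions. If those fall around year two on average, they are worth about €950 at 2.5%, against €1,000 undiscounted and about €910 at 5%. That is less than €100 of movement in a gap of thousands. With similar survival, discounting also shrinks both groups' life-years alike, so the rate won't change your conclusion.

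Taking €950 from €4,360, I'd expect the leadless group to cost roughly €3,400 more per patient over four years, with your bootstrap supplying the interval. The savings recover a little over 40% of the device premium.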